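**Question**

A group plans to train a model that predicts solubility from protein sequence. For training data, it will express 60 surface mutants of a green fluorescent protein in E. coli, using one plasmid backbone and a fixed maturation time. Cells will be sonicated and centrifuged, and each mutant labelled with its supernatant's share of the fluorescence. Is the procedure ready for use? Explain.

**Model answer**

The labels treat everything missing from one compartment as being in the desired state. Such bookkeeping runs high whenever there is a third possibility. For instance, drink that doesn't emerge as urine is scored as retained, though some leaves in stool, so a poorly absorbed drink gets undeserved credit.

Besides pelleting or dissolving, protein may stay suspended. Aggregated fluorescent proteins can be bright, and sonication can release them into the supernatant, probably by shattering them. The least soluble mutants have most to gain, so the model could learn that harmful substitutions are harmless.

The procedure is not ready. The labels should come from mild detergent extraction without sonication. Rock cells for 15 minutes in 4 mL of B-PER per gram, then centrifuge for 10 minutes above 20,000 × g. Read the supernatant (S) and the pellet resuspended to equal volume (P), subtract background, and use S/(S + P).

Because findings vary between laboratories and the size of the bias is unknown, first lyse several mutants and soluble mEGFP by both methods. Full extraction of mEGFP by each, with some mutants extracting well only after sonication, would point to aggregation.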